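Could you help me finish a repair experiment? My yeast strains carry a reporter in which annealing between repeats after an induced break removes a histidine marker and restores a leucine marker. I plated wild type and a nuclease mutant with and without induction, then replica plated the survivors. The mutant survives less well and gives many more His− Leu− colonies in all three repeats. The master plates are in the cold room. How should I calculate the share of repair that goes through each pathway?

Start with those master plates, because the His− Leu− colonies need genotyping before you assign them. A colony can complete single-strand annealing (SSA) and still fail on the leucine replica. Counting it as end joining could create a false pathway switch in every repeat.

1. Recover at least 10–20 double negatives per strain. Amplify and sequence their junctions alongside parental and Leu+ controls.
2. Call SSA when the marker is rebuilt and the intervening DNA is gone. Call end joining only from its own junction, and leave failed PCRs unresolved.
3. With f as the fraction tested that carry the SSA product, calculate SSA = (His− Leu+ + f × His− Leu−) / all colonies. Correct for uninduced background and give a binomial interval for f.
4. Follow the rebuilt junction by qPCR, normalized to each strain's 24-hour value. Measure cutting against an uncut locus too, since slow cutting also delays product.

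Report survival, timing and junction type separately. Evidence for this scoring error is limited, so keep your plate assignments if the sequences agree with them.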